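Seeing nearly normal RNA staining and normal behaviour, you might decide that a mouse brain region had escaped a receptor deletion. Yet many of its neurons can lack receptor currents. Stained cells probably obscure their negative neighbours, and the remainder possibly suffice for behaviour. A test that survivors can pass understates what is gone.

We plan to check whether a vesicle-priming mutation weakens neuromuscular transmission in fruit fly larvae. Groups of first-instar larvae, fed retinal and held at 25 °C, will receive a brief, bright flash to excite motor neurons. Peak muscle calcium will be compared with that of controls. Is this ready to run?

Not yet, because an end response may stay whole while much of its input is missing.

| Mouse | Larva |
|---|---|
| Lost receptor currents | Lost release |
| Normal behaviour | Normal calcium peak |
| Region called spared | Synapse called healthy |

In flies this is only a suspicion. In pooled C. elegans, however, severe priming defects can leave peaks intact, probably through greater muscle excitability, and show as earlier fatigue.

Pilot the worm protocol with controls and a known release mutant. Illuminate for about two minutes, normalise each trace to its peak, and compare declines, adjusting the timing for larvae. If the approach transfers, the known mutant should fade sooner. Record evoked synaptic currents before calling your own mutant unaffected.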